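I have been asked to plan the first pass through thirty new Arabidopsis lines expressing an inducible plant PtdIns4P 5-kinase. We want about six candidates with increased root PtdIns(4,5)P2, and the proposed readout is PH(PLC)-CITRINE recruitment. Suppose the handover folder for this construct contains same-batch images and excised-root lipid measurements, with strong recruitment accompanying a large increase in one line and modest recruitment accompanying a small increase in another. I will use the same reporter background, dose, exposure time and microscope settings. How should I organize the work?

My first thought is whether an empty membrane could hide a good line. That happens in Arabidopsis with estradiol-induced human PIP5K, where PH(PLC)-CITRINE remains cytosolic in roots despite a massive rise in seedling PtdInsP2. Having a plant enzyme would not, by itself, reassure me.

The folder does reassure me. It compares the sensor with the lipids in the relevant organ, in one batch, under the conditions I will use. It also includes a weaker line, so the agreement extends beyond one extreme case. This is exactly the evidence I would want before relying on images. I do not need to explain the sensor's failure with the human enzyme to use it where it tracks the lipid.

I can therefore organize an ordinary imaging prescreen.

1. I will sow the thirty lines in manageable batches, including the strong and weak reference lines each time so that I can compare sessions.
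2. I will split each line between inducer and solvent, staggering the treatments so that every root reaches the microscope after the established exposure time.
3. I will image the same root zone and cell layer as in the folder, keeping the acquisition settings fixed and avoiding saturated pixels.
4. With the file names coded, I will divide plasma membrane intensity by cytosolic intensity after subtracting background from both. I will average the cells within each root and treat roots as the replicates.
5. I will compare each line's induced ratio with its mock ratio, then set that change beside the changes in the two reference lines.

Radiolabeling all thirty would add a lot of work to a first pass for which I already have a suitable readout. I will book the confocal and take forward the six lines with the clearest reproducible recruitment.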